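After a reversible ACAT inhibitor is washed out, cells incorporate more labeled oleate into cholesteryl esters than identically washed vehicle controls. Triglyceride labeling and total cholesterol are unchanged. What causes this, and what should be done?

This is most likely a rebound driven by substrate. While ACAT is blocked, ester hydrolysis and cholesterol delivery continue, so free cholesterol builds up in the ER membrane around the enzyme. After washout, the excess both feeds and activates ACAT, so an intact-cell pulse overstates enzyme recovery. Total cholesterol need not change because only its form and location have shifted, and steady triglyceride labeling argues against greater oleate uptake. Normalizing to either won't remove the bias.

To confirm it, or to test reversibility, assay the enzyme with a fixed excess of cholesterol. Lyse treated and vehicle cells in 2.5% CHAPS with 1 M KCl at intervals after washout, dilute into cholesterol/phosphatidylcholine/taurocholate mixed micelles, and add labeled oleoyl-CoA. Check that unwashed cells still show inhibition, since dilution could weaken it. A return to vehicle activity without overshoot supports increased substrate supply. If activity is higher, check cholesterol saturation and blot for ACAT1.

To follow the rebound itself, measure free and esterified cholesterol separately at washout, then give 30 minute oleate pulses at about 0, 1, 2, 4, 8 and 24 hours. Include matched vehicle wells and a set kept in inhibitor. Esters may be depleted initially, and the overshoot should fade. The ER pool is small, so bulk free cholesterol may barely move.

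If you want cellular flux, a transient rebound needs no fixing. Report the time course, and don't read faster labeling as a larger ester store. For a recovered baseline, wait until the rate matches vehicle, trying overnight first. Lipoprotein-deficient serum in both groups may reduce the overshoot, but a shorter pretreatment is unlikely to prevent it, because cholesterol builds up within minutes.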